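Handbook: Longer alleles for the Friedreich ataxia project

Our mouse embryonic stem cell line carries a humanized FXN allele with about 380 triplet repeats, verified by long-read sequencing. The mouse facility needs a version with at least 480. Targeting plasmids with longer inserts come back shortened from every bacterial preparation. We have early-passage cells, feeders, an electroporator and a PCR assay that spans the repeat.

Lengthen the resident tract with one adjacent double-strand break.

1. Use wild-type Cas9. A nickase spares the flanks but may yield no FXN expansions, whereas cutting leaves most tracts unchanged and occasionally adds roughly 100–240 repeats.
2. Choose one guide cutting unique sequence about 15 bp from the tract. Try both sides if possible, since position can affect yield.
3. Precomplex 120 pmol Cas9 with 230 pmol guide and electroporate two million cells, without donor or selection. Subclone untreated cells to reveal spontaneous changes.
4. Plate on feeders, move to gelatin on day two, and pick 200–300 colonies on day ten, because only about 3% will expand.
5. Run the spanning PCR beside parental DNA. Never count a blank lane as a gain, since a primer site may be deleted.
6. Check length, purity, mosaicism and both flanks with long reads. Cut-site indels are common, so retain cut, unexpanded siblings as controls.

The rate is uncertain and results vary between labs, so check your first plate before committing to more.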